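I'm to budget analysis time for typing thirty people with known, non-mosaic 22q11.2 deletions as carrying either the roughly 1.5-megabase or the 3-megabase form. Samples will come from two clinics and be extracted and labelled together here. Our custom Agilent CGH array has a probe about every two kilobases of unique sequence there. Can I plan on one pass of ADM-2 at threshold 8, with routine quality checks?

Different extraction methods at the clinics would be the obvious concern, but we're preparing all the DNA ourselves.

I also have a fixed limit deciding what I get to see, which is risky whenever some real cases naturally fall outside it. Peptide searches that allow only two uncut sites miss much of an incomplete protein digest for that reason. With ADM-2, the casualties are variants on two to five probes, which often score below 8 even as long, shallow artifacts exceed it.

Do I have any such targets? Even the smaller deletion covers hundreds of probes, as does the stretch distinguishing the two forms. A full single-copy loss over that many will score far above 8 on any acceptable array, so neither form is disadvantaged. I'll budget for the single pass at threshold 8 and the ordinary checks.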